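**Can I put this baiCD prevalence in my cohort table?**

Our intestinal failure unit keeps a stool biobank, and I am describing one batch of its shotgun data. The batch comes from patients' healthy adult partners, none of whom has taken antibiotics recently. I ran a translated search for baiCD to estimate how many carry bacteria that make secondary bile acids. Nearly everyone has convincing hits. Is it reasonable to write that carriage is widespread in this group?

**Accepted answer**

Yes, that is a sound reading.

The same result would worry me if it came from the patients. In a badly disturbed gut, such as after extensive bowel resection, true producers may be gone while baiCD hits persist. The likely source is other members of the same large enzyme family. Adding baiA, baiB, baiF and baiH offers little protection, since they behave similarly. For those samples, you would decide from baiE, using references from a wide range of producers and treating baiG and baiI as supporting evidence.

Your donors, however, are healthy adults without recent antibiotics. Most such people do carry the pathway, so finding it almost everywhere agrees with ordinary gut biology. You have no reason to rebuild the analysis to support that statement.

Divide the number of donors with baiCD detected by the number tested, and give a confidence interval. State your references, alignment cutoffs and sequencing depth. Label the remaining donors "not detected", because a scarce carrier can escape sequencing.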